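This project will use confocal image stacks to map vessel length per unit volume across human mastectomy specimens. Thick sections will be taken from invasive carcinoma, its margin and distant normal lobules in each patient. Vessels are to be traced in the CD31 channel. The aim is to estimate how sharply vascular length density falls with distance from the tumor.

Tracing CD31 alone could exaggerate the gradient. Carcinoma vessels carry this marker, but normal lobular capillaries can appear only with CD36, leaving their length unrecorded.

Because reports from different labs conflict, we will first image a few stacks per location with CD31, CD36 and laminin. We will include amplified CD31 detection, as the capillaries most likely often retain some CD31 below the ordinary threshold. CD36-only segments must have a laminin sleeve plus a lumen, a single row of red cells or continuity with the CD31-positive network. Adipocytes will be excluded by shape, and each vessel with its pericytes will receive one centerline.

At each location, we will divide CD36-only length by total validated length to estimate the share that CD31 omits.

Our provisional choice is to trace vessels bearing either marker. We would abandon that choice if ordinary or amplified CD31 recovered nearly all validated lobular length, or if the CD36-only segments failed the vessel criteria. In either event, we will use the adequate CD31 stain everywhere, and otherwise we will trace both channels.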